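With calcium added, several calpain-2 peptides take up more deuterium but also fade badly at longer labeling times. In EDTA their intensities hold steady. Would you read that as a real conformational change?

Not yet. My first suspicion is autolysis, because calcium activates calpain-2, which then cuts itself during labeling. That depletes the original peptides, while nicked protein exchanges faster. Calcium does cause a real rearrangement, so you may be seeing both. Calcium-induced aggregation is the next candidate, followed by isotope envelope broadening that lowers peak height without losing material.

I would separate these in this order:

1. Integrate the whole envelopes in your existing data. Conserved area points to broadening. Bimodality alone won't distinguish cooperative opening from a cleaved population.
2. Run a mock time course in H2O with calcium or EDTA, stopping with excess EDTA and hot SDS buffer. Loss of the 80 kDa band or small subunit, with fragments appearing, indicates autolysis. Intact mass catches the small N-terminal clip.
3. Spin parallel samples and compare pellet with supernatant. If protein pellets, lower the protein and calcium concentrations.

For the repeat, inactive C105S calpain-2 is cleanest. Otherwise, add about 100 µM E-64 or leupeptin before the calcium, include it in both conditions, and confirm protection on a gel. Inhibitor binding will leave its own active-site footprint, and covalently bound E-64 shifts the catalytic peptide from its usual mass.

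If neither is practical, use only time points before cleavage appears. I would believe increased uptake that persists in intact, soluble protein with steady intensities.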